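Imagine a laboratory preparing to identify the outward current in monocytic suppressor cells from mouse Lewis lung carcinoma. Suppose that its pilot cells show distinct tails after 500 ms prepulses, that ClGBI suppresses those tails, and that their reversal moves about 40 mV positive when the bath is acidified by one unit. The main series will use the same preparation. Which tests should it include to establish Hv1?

The series should include tail reversal, together with gating and pharmacology. Monocytic cells from this tumor often have currents so small that tails seem unreliable, and in that event identification rests on leak-corrected ramps, pH dependence and block. Here the pilot supplies clear, drug-sensitive tails that follow external pH. Reversal is therefore measurable, and omitting it would sacrifice the one test that addresses ion selectivity.

The work proceeds in the standard way.

1. Keep the pilot's recording conditions. Suitable solutions omit sodium and potassium and use 75 mM NMDG with 180 mM MES or HEPES, giving pH 6.2 in the cell and 7.4 in the bath.
2. Open the channels with the same 500 ms depolarizing prepulse, then step to a series of voltages bracketing the expected reversal. The Nernst prediction for this gradient is about −71 mV.
3. Measure each tail just after the capacitive transient, relative to the level to which it decays. Plot amplitude against voltage and interpolate the zero crossing.
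4. Repeat in more acidic baths, such as pH 6.4, and return to 7.4 to confirm recovery. Plot reversal against external pH.
5. Obtain activation thresholds from step families. They should lie near −15 mV at pH 7.4 and rise about 40 mV for each unit of acidification.
6. Close the recording with 200 µM ClGBI. Roughly three quarters of the outward current should be lost, and the tails should diminish too.

A reversal slope below 59 mV per unit is no reason to discard these measurements. Granulocytic cells from the same tumors also give about 40 mV per unit. Residual leak or proton depletion during the prepulse could account for the shortfall, though neither explanation has been confirmed. The laboratory should report the slope it measures and keep reversal among its identity tests.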